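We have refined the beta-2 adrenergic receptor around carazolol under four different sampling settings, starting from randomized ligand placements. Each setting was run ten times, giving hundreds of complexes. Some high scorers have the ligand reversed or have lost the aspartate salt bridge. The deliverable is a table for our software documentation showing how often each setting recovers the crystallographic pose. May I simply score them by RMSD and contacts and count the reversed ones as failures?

Yes, go ahead. Rejecting such poses causes trouble when you are picking receptors for virtual screening. There the ligand is taken out, and a cavity formed around an odd pose can be the best at recognizing other actives. Your table reports pose recovery itself, so resemblance to the crystal measures exactly what you want.

Fix the success criterion before comparing settings. A conventional choice is a heavy-atom RMSD of at most 2 Å, and you can also require the salt bridge, with a nitrogen-to-oxygen distance of at most 4 Å. Align on the receptor, then compute symmetry-corrected ligand RMSD without moving the ligand again.

For each setting, report the fraction of runs whose top-ranked complex passes. Separately, report the fraction containing any passing complex. The gap shows where the right pose was sampled but ranked poorly. A reversed ligand counts as a miss whatever its score.

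Include confidence intervals, since ten runs cannot resolve small differences, and state that the table covers one receptor and one ligand.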